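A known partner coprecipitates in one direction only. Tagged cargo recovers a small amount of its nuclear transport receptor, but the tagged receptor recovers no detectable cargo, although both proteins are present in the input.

This is common with transport receptors and doesn't argue against the interaction, provided the working direction is above an untagged control. There are three likely explanations.

1. Your cargo probably occupies only a tiny share of the receptor. Receptors are abundant and spread over many cargoes, so even a good IP can contain too little of any one to see. Scale up about fivefold, load most of the eluate and run an input dilution series down to 0.01% to find your detection limit.

2. The Ran state may be wrong, which would also explain the low yield in the working direction. Exportins need RanGTP to hold cargo and lose it after lysis, so add 2 to 5 µM GTP-loaded RanQ69L (Gsp1-Q71L in yeast) with magnesium. Importins release cargo on binding RanGTP, so leave it out except as a specificity control. For either, use about 100 mM salt, bind for an hour or less and wash quickly.

3. The tag may impair the receptor. Your working IP presumably recovers the untagged version, so it says nothing about whether the tagged one binds. Check whether the cargo can pull down tagged receptor, and if not, move the tag or lengthen the linker.

The quickest test is to run both directions with and without RanQ69L, alongside untagged controls, and blot for both partners and a well-established cargo of that receptor. Recovery should rise with Ran for an exportin and fall for an importin. If the established cargo behaves properly and yours is absent, low occupancy is the likely answer. If neither appears, suspect the tag or conditions. Check the flow-through too, to confirm you are capturing most of the bait.

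If the reverse IP stays blank, I wouldn't keep chasing it, since a one-way IP with the right Ran response is better evidence than reciprocity alone. For further support, use mild crosslinking to show association in cells, or purified proteins to show direct binding, including any adaptor such as importin alpha.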